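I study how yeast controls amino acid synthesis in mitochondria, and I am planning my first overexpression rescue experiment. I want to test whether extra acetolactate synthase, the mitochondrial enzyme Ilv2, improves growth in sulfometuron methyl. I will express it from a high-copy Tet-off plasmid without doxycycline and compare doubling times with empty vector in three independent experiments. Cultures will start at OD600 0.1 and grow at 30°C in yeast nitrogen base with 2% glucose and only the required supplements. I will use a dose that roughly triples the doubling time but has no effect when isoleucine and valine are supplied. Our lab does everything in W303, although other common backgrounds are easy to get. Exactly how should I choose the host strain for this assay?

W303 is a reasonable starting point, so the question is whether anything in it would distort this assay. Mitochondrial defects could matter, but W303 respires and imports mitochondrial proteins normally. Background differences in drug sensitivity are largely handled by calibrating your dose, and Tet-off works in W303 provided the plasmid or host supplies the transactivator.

Could anything leave extra enzyme with nothing to fix? That would happen if the medium bypassed Ilv2, or if the drug slowed growth by some other route. W303's required supplements normally include leucine, but neither isoleucine nor valine, so the cells still depend on Ilv2. And your dose has no effect once those two are supplied, which ties the growth defect to their synthesis. Whatever spare capacity the strain normally has, a tripled doubling time shows that the drug has used it up. Adding more of the inhibited enzyme should then restore some of the lost flux. Any influence of the markers or supplements is shared with the empty-vector cells.

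I would stay with your usual W303, where the result will also be directly comparable with the rest of your lab's work. Transform one isolate with both plasmids, and include drug-free cultures of each so that you can separate protection from a general growth difference.

I am confident that this host is suitable. I expect clearly faster growth in the drug with extra Ilv2, though I cannot say how complete the rescue will be.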